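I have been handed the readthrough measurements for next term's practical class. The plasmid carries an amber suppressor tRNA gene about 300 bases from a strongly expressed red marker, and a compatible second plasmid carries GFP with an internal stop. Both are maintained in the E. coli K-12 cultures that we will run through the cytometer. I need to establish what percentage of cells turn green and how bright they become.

Does the neighboring marker call for recloning? I would consider that in transiently transfected human cells, where a busy Pol II cassette can depress a Pol III gene on the same molecule. There, most of the expected readthrough-positive cells can go missing while the marker and the remaining positives look fine. But I am measuring bacteria. They transcribe tRNA and mRNA with one RNA polymerase and have neither Pol II nor Pol III, so that concern gives me no reason to split the construct or enlarge the cultures.

I will run the ordinary assay. I need the test strain, a matched strain lacking the suppressor and a strain with intact GFP, along with nonfluorescent and single-color cells for instrument setup. I will grow three colonies of each under the appropriate selection and sample at the same growth phase, allowing equal time for the fluorescent proteins to mature.

The strain without suppressor will set my green threshold. I will then report the percentage above it and the background-subtracted median fluorescence relative to intact GFP. The existing plasmids will do.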